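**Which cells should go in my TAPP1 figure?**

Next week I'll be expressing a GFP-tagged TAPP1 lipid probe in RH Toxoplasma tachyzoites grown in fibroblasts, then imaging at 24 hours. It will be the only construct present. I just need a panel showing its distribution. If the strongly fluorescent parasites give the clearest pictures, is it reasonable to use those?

Yes. You would have reason to worry with P4M or FAPP1-PH, which grip the lipid PtdIns4P tightly. Heavy expression of either in cultured RH tachyzoites often piles secretory cargo from dense granules into an artificial apical spot, which the probe itself marks.

Your only construct is TAPP1, which binds a related lipid and doesn't cause that pile-up in these parasites. You need no additional control for it. Choose clear, representative cells, avoid saturating the detector, and make your panel.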